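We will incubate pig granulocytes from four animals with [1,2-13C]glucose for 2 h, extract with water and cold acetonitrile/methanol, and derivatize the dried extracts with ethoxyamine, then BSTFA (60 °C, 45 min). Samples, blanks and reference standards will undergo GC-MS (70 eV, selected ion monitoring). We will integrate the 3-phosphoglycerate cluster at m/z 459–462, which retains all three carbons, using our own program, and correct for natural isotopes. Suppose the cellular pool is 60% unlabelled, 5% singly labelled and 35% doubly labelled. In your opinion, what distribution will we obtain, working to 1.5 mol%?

Let's follow 3-phosphoglycerate out of the cell. Cold solvent stops its turnover, provided we quench promptly. Some stays in the pellet or on the glass, but labelled and unlabelled molecules are lost alike, so we lose signal without changing proportions. Ethoxyamine leaves it alone because it has no ketone or aldehyde, and BSTFA adds four trimethylsilyl groups, giving mass 474. Incomplete derivatization and inlet losses are again essentially blind to label. In the source, loss of a silyl methyl gives m/z 459 with the backbone intact.

Could something else land in our window? The isomer 2-phosphoglycerate normally separates on the column, and our standards will confirm that. An unrelated ion would need roughly 2–4% of the cluster's signal, at the same retention time, to move us by 1.5 mol%. That is unlikely at this selective, high mass. Detector bias across three mass units is small for an unsaturated peak, and carbon-13 barely shifts retention, so common integration limits treat all four ions fairly.

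Next, silicon and carbon isotopes spread the signal upward, giving raw shares of roughly 39%, 18%, 32% and 11%. Some spills beyond 462, but we can still recover all four fractions if the correction uses the whole ion formula, C14H36O7PSi4, and normalises afterwards. Running the unlabelled standard through our program checks this.

We should therefore obtain about 60% unlabelled, 5% singly labelled, 35% doubly labelled and essentially 0% triply labelled, within 1.5 mol%.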